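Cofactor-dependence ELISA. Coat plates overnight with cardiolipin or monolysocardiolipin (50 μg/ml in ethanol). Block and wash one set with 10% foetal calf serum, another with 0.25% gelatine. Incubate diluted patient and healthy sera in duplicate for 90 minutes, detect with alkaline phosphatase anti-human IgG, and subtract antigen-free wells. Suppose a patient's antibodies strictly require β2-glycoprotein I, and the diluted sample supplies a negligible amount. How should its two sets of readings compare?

With negligible β2-glycoprotein I coming from the sample, your patient's antibodies depend on what the reagents supply. Ten percent foetal calf serum provides ample bovine protein, which binds anionic lipid and is recognised by most human antibodies of this kind. Monolysocardiolipin retains both phosphates and three acyl chains, so it should also recruit the cofactor.

Could the gelatine bring in enough cofactor to make binding look direct? These antibodies generally need densely packed, properly folded protein for bivalent attachment, so traces would not be enough. Gelatine is made from collagen by acid or alkali treatment and hot extraction, which makes a meaningful amount of functional cofactor very unlikely. A few patients' antibodies recognise the human protein much better than the bovine one and would read low in both sets, but that is an exception to investigate with purified human protein only if you see it.

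You should expect clearly positive, blank-subtracted readings in the calf serum set and readings near the healthy-serum background in the gelatine set. That pattern should hold for both lipids, although their positive signals need not be identical. Dilute the sera and conjugate in each set's own blocking buffer so that the gelatine wells stay free of calf serum.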